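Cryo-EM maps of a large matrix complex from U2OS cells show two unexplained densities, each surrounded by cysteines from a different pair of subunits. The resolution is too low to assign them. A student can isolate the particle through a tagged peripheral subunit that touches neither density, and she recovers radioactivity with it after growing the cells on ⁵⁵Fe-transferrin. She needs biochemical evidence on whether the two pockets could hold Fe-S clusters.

The usual first move is to block cluster synthesis with ISCU2 siRNA and expect less label. To see why that can fail, follow the isotope. It reaches the beads in the first pocket, in the second pocket, or as contamination, so measured counts = pocket 1 + pocket 2 + carryover.

Blocking synthesis shrinks the first two terms. However, the cell interprets the block as iron deficiency and sends more iron into mitochondria, where it probably precipitates and enlarges the third. The sum can move either way, so an increase cannot exclude clusters.

She therefore needs to empty the pockets with carryover held constant, which means knocking down their ligating subunits. Both pairs must be targeted together, or one pocket's term may remain. Similar lysate ⁵⁵Fe per milligram across samples is her check on constant carryover, and an unrelated mitochondrial protein bearing the same tag estimates its size. Bead counts divided by input protein should then descend toward that estimate. She should blot for bait and partners to detect disassembly, and leave cluster type to better maps or spectroscopy.

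Not every laboratory sees carryover increase. Counting lysates and control beads from a small ISCU2 knockdown will show whether hers does.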